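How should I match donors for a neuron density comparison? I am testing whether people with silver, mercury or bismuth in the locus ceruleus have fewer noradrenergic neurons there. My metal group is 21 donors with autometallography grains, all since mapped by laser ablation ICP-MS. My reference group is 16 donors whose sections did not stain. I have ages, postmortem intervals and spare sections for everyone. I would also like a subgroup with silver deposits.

Map your 16 reference donors before matching anyone, because half or more may belong in the metal group. Staining picks up tiny amounts of reactive inorganic metal, yet can miss other forms that ablation readily measures. Silver is the likeliest find. Having metal in both groups could hide a real difference in density, and age matching cannot repair that.

Acquire silver-107, mercury-201 and bismuth-209 from adjacent sections, on the same side, and have them scored without knowledge of staining or neuron counts. Keep only double negatives as references, labeled "metal undetected." Retain stained donors with blank maps as positives, since their deposits may be below the instrument's limit. Show densities for all four result combinations, then match or adjust for age and postmortem interval.

The expected loss of references is only loosely established, so see how many of yours remain before requesting more brains.

For the subgroup, mapped silver does not prove that the grains arose from silver. Pretreat a spare section with potassium cyanide under your laboratory's safety rules and restain. Grains that disappear support silver, while those remaining suggest mercury or bismuth.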